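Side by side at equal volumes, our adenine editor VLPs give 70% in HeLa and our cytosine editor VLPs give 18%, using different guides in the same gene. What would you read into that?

Not much yet, because both the editor and guide differ, and equal volumes needn't contain equal doses. The direction is unsurprising, since ABE8e, if that's yours, is very fast and may tolerate poor loading, and cells readily remove the uracil that cytosine editors make. The 70% does show that your HeLa cells take up particles well.

- Transfect the cytosine editor and guide as plasmids first. Poor editing suggests the site, especially a GC context with APOBEC1, so try another guide.
- Blot both preps for Cas9 and p30. Little released editor points to production or loading. Native MLV Gag codons can limit supply of the whole fusion, so if yours has them, try human codon optimization of that segment and check whether loading and editing rise together.
- Titrate both with a shared guide, such as HEK site 2. A low cytosine plateau despite good loading suggests uracil repair, making extra UGI worth testing.

If the gap persists, I'd try TadCBEd.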